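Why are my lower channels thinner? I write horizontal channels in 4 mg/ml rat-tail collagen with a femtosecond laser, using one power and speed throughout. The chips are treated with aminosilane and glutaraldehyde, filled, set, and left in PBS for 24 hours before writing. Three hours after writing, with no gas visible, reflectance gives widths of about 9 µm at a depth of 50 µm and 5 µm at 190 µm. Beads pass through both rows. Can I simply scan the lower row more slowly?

The usual fix for an undersized channel is more dose, and its flaw is that it assumes the gel can hold whatever the bubble opens. That assumption fails in collagen written just after setting, where lumens close as the gas disappears. Such gels need about a day of hydrated ageing before writing.

Yours have already spent 24 hours in PBS, and both rows remain open and carry beads with the gas gone. So yes, slow down. Horizontal channels normally narrow with depth at fixed settings, and adjusting the dose is the right response.

1. Prepare a test chip exactly as you do now, with the same coating and timing.
2. Leave the optics and power alone, so that dose varies inversely with speed. Your new speed is the old speed divided by the factor by which you want to increase the dose.
3. At 190 µm, write well-separated lines at, for example, 1, 1.25, 1.5 and 2 times the present dose. That means 100%, 80%, 67% and 50% of your present speed. These are only trial values, so extend the range if needed. Include your normal line at 50 µm as a reference.
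4. Keep your three-hour pause before measuring, since bubbles can last for two.
5. Compare confocal reflectance cross-sections at several points along each line, and take the lowest dose that matches the upper row. Any intermediate layer you add will need its own setting.
6. Write a full chip with those speeds, let the gas clear, and confirm flow from end to end with roughly 0.5 µm fluorescent beads. Finish this before loading cells, which would block them.

If you want cells in single file, avoid overshooting. Around 8 µm is a sensible starting width, while 12 µm can admit several abreast.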